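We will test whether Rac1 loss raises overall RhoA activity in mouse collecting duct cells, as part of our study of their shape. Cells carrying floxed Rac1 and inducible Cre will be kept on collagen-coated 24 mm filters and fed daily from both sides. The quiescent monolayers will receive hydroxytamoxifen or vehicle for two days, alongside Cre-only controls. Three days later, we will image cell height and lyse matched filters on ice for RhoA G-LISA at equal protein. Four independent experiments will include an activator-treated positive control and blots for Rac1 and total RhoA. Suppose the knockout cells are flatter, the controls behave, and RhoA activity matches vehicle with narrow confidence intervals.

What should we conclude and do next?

A flat G-LISA result could also come from cells that still contain Rac1, since quiescent cells do not dilute existing protein by division. Your Rac1 blot addresses that directly, and I take well-behaved controls to mean that the protein is largely gone by day five. The Cre-only cells likewise make hydroxytamoxifen or Cre toxicity an unlikely cause of the flattening.

The samples might also match because GTP was hydrolysed during lysis, or because the assay was at its floor or ceiling. But the activator-treated cells show that a rise survives your handling and can be detected, and narrow intervals across four independent experiments leave little room for a substantial increase hidden by noise. A larger active fraction of a smaller RhoA pool could give an unchanged reading, but that would appear on the total RhoA blot. With daily feeding from both sides, I see little reason to suspect starvation either.

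What remains possible is an early pulse of RhoA activity, or a redistribution between junctions and the basal surface that leaves the sum unchanged. A lysate taken at one time cannot distinguish these from no response. They limit what you can say about mechanism, but your question concerned overall activity. Nor does flattening require more RhoA signalling, since losing Rac1 could plausibly shorten cells through weaker lateral actin assembly or adhesion.

I would accept the result with good confidence: Rac1 loss flattens these cells without appreciably raising overall RhoA activity three days after treatment ends. Report the activity ratio with its interval, giving the upper bound as the largest increase compatible with the data, alongside the heights and blots. This experiment needs nothing added, and you can continue with the shape study.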